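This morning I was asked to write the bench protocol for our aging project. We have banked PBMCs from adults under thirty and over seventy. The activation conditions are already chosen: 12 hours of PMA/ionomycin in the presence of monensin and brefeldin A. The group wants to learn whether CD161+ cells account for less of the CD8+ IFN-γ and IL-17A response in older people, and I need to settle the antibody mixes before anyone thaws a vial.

Ordinarily I would put CD161 in the surface mix with CD3 and CD8, but here that would miss many of the cells I am meant to count. Surface CD161 drops steeply under PMA/ionomycin, seemingly because it is internalized. Those cells need not be dead, and fixation need not hide the marker, since clone DX12 can find it once they are permeabilized. That decides my protocol.

1. Set aside unstimulated cells from every donor and carry them through all the same steps.
2. Label dead cells, then stain surface CD3 and CD8.
3. Use a Foxp3/transcription factor set to fix and permeabilize, and follow with Fc block.
4. Combine DX12, anti-IFN-γ and anti-IL-17A in permeabilization buffer and stain for 30 minutes at 4°C. Any substitute clone or buffer needs its own validation.
5. Wash twice with permeabilization buffer and run the samples.
6. Gate against permeabilized fluorescence-minus-one controls, confirming that an internal CD161-negative population stays negative.
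7. Within CD8+ T cells, divide the number positive for both CD161 and a cytokine by the total positive for that cytokine. Record it as combined surface and intracellular CD161.

I have little evidence on how much signal returns, so a few donors of each age will get both staining orders, on activated and resting aliquots. I will calculate retention = stimulated CD161+ frequency / unstimulated CD161+ frequency, expecting a value nearer one when the antibody follows permeabilization. Should it remain low, I will look at viability and cut the stimulation time. In resting aliquots the order should hardly matter. A loss after permeabilization points to a damaged epitope, whereas a gain points to background or protein already inside.

This stain cannot separate internalized CD161 from fresh protein held back by the inhibitors. If the group wants each cell's starting phenotype, we must sort ahead of activation.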